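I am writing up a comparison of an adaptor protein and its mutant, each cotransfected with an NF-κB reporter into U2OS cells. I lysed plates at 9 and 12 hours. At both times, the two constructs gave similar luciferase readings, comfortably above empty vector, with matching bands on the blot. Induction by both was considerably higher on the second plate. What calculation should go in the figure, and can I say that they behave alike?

Yes, you can say so for this assay. A match is suspect when prolonged overexpression has flattened both responses, as can happen by 24 hours. You harvested early and both were still climbing, so the 9-hour comparison was made below the ceiling.

Go ahead with the standard calculation. Divide each reading by empty vector from the same harvest, then divide the mutant's induction by the wild type's. Plot the two times separately with replicate uncertainty, give the plasmid dose, and describe the variants as showing no detectable difference.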